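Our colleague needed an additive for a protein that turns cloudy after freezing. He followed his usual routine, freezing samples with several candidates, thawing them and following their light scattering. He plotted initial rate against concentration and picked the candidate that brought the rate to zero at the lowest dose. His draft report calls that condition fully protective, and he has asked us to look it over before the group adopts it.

The report cannot yet claim even partial protection. Freezing damage precedes the first reading, and the biggest particles dominate scattering. An additive that only halts their growth gives a zero rate while almost all the protein may remain insoluble. The essential revision is to measure how much sediments.

First, he should freeze a wider series, beginning well below 1 mM. Sugars, polyols and cyclodextrin should extend to tens or hundreds of millimolar, far past the point where traces flatten. Polysorbate 80 belongs around 0.2–0.8 mM. Low doses of polysorbate or hydroxypropyl-β-cyclodextrin do benefit some proteins, so his choice might work. Experience varies between labs for untested reasons.

Second, he should centrifuge the thawed samples and calculate the precipitated fraction, 1 − A/A₀, where A is supernatant protein absorbance and A₀ is that of never-frozen protein. Spins must match, since a benchtop machine may remove less than an ultracentrifuge. The additive and dose should be chosen where this fraction reaches zero, even if that reverses his ranking.

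Third, he can keep the kinetics as a growth screen, fitting v/v₀ = 1/[1 + (L/L₅₀)^h]. Here v is the initial rate, v₀ the additive-free rate, L the dose and h the steepness. L₅₀ halves the rate and should never be reported as a protective dose. A submillimolar value especially needs checking.

Fourth, he should inspect hydrodynamic radii from the earliest reading. A stationary population near a micron means aggregates had already formed. Number-weighted plots can hide it by emphasizing small particles.

Finally, he should examine the soluble protein by sedimentation velocity, calorimetry or circular dichroism. Small associates may have replaced the native oligomer, and a missing melting transition signals lost folded protein. Concentrated cyclodextrin can itself reduce stability. Activity needs its own assay, and the chosen dose applies only to this protein and stress.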